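**When migration controls are sluggish**

A cell biologist would naturally assume that an antibody added to both drug and control dishes cancels out. But antibody against a secreted clotting protein traps it at its exit sites. Together with actin disruption, this greatly increases fusion between secretory granules, probably by delaying membrane retrieval, although either treatment alone does little.

A neuroscientist might equally trust a calcium indicator that gives bright signals in healthy-looking mice. Strong expression of a slow indicator in certain hippocampal neurons raises their excitability, and can cause seizures between the first and last health checks. In both cases the label acts on its target while routine controls look reassuring.

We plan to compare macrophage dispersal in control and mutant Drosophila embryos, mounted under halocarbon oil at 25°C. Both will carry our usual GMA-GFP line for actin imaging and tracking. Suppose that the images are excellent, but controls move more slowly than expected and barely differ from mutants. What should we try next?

The component shared by all groups is in contact with the working parts, so it may set the baseline and interact with the treatment. GMA-GFP takes the antibody's or indicator's position here, and crawling replaces secretion or firing. It may be slowing the controls and narrowing the gap, leading us to discard a useful mutant.

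This is untested for our embryos, but pupal fat body cells with Lsp2-Gal4 give grounds to check. There GMA-GFP alters speed despite previous use, and without the actin abnormalities caused by Utrophin-GFP, which also slows cells. LifeAct-GFP is preferred because it has no significant effect. Good images and familiarity cannot validate our line.

1. Express nuclear mCherry with GMA-GFP, LifeAct-GFP or neither, using one driver.
2. Film controls and mutants of each kind, matching region and frame interval.
3. Compare nuclear speeds, with embryos as replicates. If GMA-GFP is responsible, omitting it should speed up the controls.
4. Adopt LifeAct-GFP if it preserves the reporter-free speeds and shows normal actin dynamics.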